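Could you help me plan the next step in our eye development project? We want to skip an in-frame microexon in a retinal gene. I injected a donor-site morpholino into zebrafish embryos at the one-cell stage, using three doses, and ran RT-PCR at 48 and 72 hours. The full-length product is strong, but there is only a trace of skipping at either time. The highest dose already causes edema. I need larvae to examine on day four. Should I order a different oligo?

Yes, try another oligo. Weak early skipping can be misleading when morpholinos are added to the medium of mature retinal organoids. In that largely nondividing tissue, the effect can grow over weeks, so waiting and redosing come first. You injected at the one-cell stage, however. The oligo was inside from the start, and growth is now diluting it. Your harvests fall within its normal working window, and waiting is unlikely to help.

1. Sequence the target site in your fish stock, since a mismatch can weaken binding.
2. Check for intron retention and cryptic splicing, and measure total transcript in case an altered product is being degraded.
3. Order an acceptor-site morpholino and titrate it beside a control oligo, staying below doses that cause edema.
4. Collect embryos on days two, three and four, and calculate percent skipping as 100 × skipped / (skipped + full-length).
5. Use the lowest dose that maintains strong skipping through day four, and confirm any eye phenotype by rescue or a genetic deletion of the exon.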